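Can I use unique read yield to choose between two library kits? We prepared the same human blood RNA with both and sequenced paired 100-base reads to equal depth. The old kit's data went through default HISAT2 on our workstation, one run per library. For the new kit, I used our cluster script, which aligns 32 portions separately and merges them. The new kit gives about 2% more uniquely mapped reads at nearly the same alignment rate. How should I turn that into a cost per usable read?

Realign before you price anything, because your cluster script alone could produce a difference that large.

By default, HISAT2 remembers junctions from reads it has already processed. The likely effect is to expose further places where later reads fit. A process that sees only one portion misses some of them and labels ambiguous reads unique. With dozens of portions, expect a couple of percent more unique reads and around a tenth fewer secondary alignments. Alignment rate stays almost flat, so your matching rates offer no reassurance.

Run the new kit's reads unsplit, using the same version, index and options as before. Work out 100 × (merged − unsplit) / unsplit for its unique reads and secondary alignments. That measures the script's contribution in your own data, which matters because the rough sizes above have not been widely checked.

Then divide each kit's preparation and sequencing cost by its unique read count from the unsplit alignment, at equal input depth. Only an advantage that survives identical processing belongs in your purchasing decision.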